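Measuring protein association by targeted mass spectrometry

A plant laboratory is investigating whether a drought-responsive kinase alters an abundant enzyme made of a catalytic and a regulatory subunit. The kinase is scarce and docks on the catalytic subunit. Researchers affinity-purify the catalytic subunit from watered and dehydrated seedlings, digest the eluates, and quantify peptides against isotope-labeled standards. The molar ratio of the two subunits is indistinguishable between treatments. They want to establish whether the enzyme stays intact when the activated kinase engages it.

The purification determines which molecules a spectrometer describes. Capturing the catalytic subunit yields an average over the whole enzyme population, in which the fractional change is roughly the share bound to kinase multiplied by the share of those that lose their partner. At 1% occupancy, even complete loss moves the average by only 1%, well below ordinary variation between preparations.

The appropriate sample is a purification of the kinase itself. Capture it with a reagent indifferent to its activation state, using ample tissue and a buffer that preserves binding. Quantify several peptides from each of the three proteins, and compare them with inputs and a mock purification. Calculate regulatory/catalytic and catalytic/kinase ratios for each treatment. A decline in the former with the latter constant indicates altered composition, whereas a parallel decline in both subunits indicates reduced docking.

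Fleeting interactions will escape this design, and selective binding to free catalytic subunit can mimic disassembly. Its experimental support is narrow and largely based on immunoblots, so verify that any shift is reproducible and requires kinase activity.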